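A charged sugar phosphate ought to stay inside a bacterium. Yet I read that engineered cells fed fluoride release most of their fluorinated product into the medium, possibly through damaged membranes. If I harvested the cells and poured off the liquid, I would think that the pathway had failed.

My other reading was on worms in red deer. One species' nodules peel away with the hide, while another's mostly stay over the back muscles, so inspecting hides can miss the second entirely. The mechanisms are unrelated, but each time a routine separation decides what can be found.

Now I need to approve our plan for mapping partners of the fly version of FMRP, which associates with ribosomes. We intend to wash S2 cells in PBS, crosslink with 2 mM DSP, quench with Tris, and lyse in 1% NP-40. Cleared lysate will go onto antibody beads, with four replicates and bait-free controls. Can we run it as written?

What do we throw away, and could our treatment send the bait there? The clearing pellet is my poured-off medium, or my uninspected carcass. In human cells, an FMRP fragment becomes mostly insoluble at 0.5–1 mM DSP, probably by being stitched into networks. I don't know that the fly protein follows suit, but if it does, we'll describe a soluble minority and miss partners in the big assemblies.

Examining the neglected portion solves the other two problems. It only diagnoses mine, because I can't immunoprecipitate from a pellet. The fragment's soluble range is 1–10 µM, at least two orders of magnitude below our plan, so modest dilutions would be a poor test.

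I'll run a pilot first, with 10 µM as the provisional choice among 0, 0.5, 1, 5, 10, 25, 50 and 100 µM, each for 30 minutes at room temperature. I'll select the highest dose before bait or a known partner gains in the pellet, then compare partner recovery with an uncrosslinked pull-down.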